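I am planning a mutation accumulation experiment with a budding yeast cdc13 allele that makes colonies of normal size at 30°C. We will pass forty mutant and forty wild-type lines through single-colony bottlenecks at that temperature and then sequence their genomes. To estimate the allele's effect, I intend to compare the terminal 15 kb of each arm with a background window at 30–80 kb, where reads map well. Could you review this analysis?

Move the background window well beyond 90 kb from either telomere. Colony size reports on typical cells, while a minority of capping mutant cells can resect past 70 kb and survive. Their single-stranded DNA mutates so readily that your proposed baseline could be inflated severalfold, hiding the effect.

1. Bin mutations by telomere distance, for example at 0–20, 20–40, 40–60, 60–90 and over 90 kb.
2. Divide each count by callable bases and by generations summed across lines. Compare with the same wild-type bin, using 95% confidence intervals.
3. Plan for roughly a fourfold increase near 50 kb, fading to none around 90 kb. These windows are small, so calculate expected counts first and add lines or passages as needed.
4. Score Ddc1 foci at 30°C to check for uncapping, and include rev3 deletion lines, which should lose the excess.

That gradient rests on one allele and one arm. If your counts are too sparse to establish your own, measure rates with CAN1 inserted at several distances and its native copy deleted.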